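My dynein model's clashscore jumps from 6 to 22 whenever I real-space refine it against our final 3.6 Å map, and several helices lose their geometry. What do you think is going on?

Most likely the refinement is weighting the map too heavily against geometry, with too few restraints to hold the helices. At 3.6 Å the density cannot maintain good geometry by itself, and dynein's peripheral regions are often much worse than the headline resolution.

Look at where the clashes fall. Damage throughout suggests the first or third cause below, while clusters suggest the second or fourth.

1. The restraints are too loose. In phenix.real_space_refine, use secondary structure and Ramachandran restraints, with your starting model as a reference. Check the helix assignments, since imperfect helices can be missed. Run minimization and ADP refinement only, without annealing or morphing, and try fixed weights of one half, one fifth and one tenth of the value in the log.
2. The model is chasing weak or oversharpened density. If the damaged helices look fragmented in the map, use gentler sharpening or local resolution filtering. Keep regions worse than about 5 Å, often the stalk or tail, tightly restrained or rigid.
3. The pixel size is off. An error of 1 to 2% matters across a motor domain. Rigidly fit a crystal structure while varying the voxel size in ChimeraX, and rescale if correlation peaks elsewhere.
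4. Some domains start outside their density. Fit the linker and the large and small AAA subdomains as separate rigid bodies first, then check the sequence register.

I'd start with the weight test, always from the original model. Add riding hydrogens to improve contacts, and confirm that the resolution is set to 3.6 Å. Aim for a clashscore below 10, accepting a slight drop in map correlation.

If a few helices still misbehave, rebuild them in ISOLDE, then use its "isolde write phenixRsrInput" command to generate settings that preserve the repaired geometry.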